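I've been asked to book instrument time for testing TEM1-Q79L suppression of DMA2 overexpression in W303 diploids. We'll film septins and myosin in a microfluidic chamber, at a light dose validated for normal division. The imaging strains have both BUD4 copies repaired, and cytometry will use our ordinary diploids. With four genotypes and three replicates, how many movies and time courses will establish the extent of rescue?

Phototoxicity is the obvious worry, but the validated dose takes care of it. What bothers me is that one conclusion will be assembled from two versions of an old stock. Established strains have lost some machinery and kept other parts, and either can affect a process nobody chose them for. In E. coli K-12, remnants of a disabled surface-sugar pathway can leave most of a carrier protein without the foreign sugars it was meant to receive.

Our inherited oddity is truncated Bud4, a septin stabilizer that only the imaging strains have in full. I could pair constricting rings in one strain with normal DNA profiles in another, and claim complete rescue in cells that never separated.

In haploids, hyperactive Tem1 restores septin clearance and proliferation with either allele, but division by cytometry only with the truncation. Nobody knows why, so in diploids this is a suspicion, which I can settle by varying BUD4.

I need control, defect, suppressor and combined strains, each homozygous for repaired or native BUD4. In triplicate, that means 24 cytometry time courses with matching spot assays. Filming all four repaired strains and the truncated defect and combined strains takes 18 movies. I'll score clearance, constriction, division and growth separately within each background, reading a returning 2C peak as diploid division.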